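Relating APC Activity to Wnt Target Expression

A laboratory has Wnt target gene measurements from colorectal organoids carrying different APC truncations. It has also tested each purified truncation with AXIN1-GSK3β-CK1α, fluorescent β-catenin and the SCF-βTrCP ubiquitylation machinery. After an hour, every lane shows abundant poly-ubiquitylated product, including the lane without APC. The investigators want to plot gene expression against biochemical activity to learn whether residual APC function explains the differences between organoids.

The activity axis must be measured again before this plot can be interpreted. Fully active AXIN1-bound kinases drive so much ubiquitylation alone that partial and inactive APC proteins score similarly. A flat plot could therefore conceal a real relationship.

Repeat the reactions with GSK3 partly inhibited throughout, starting near 5 µM CHIR-99021, 5 mM ATP and 30 minutes. The baseline falls further than the APC-assisted reaction, so wild-type stimulation can reach about sixfold. Because this dose is not established across systems, first test 0 to 20 µM with matched DMSO. Select the largest ratio of wild type to no APC that leaves a measurable baseline and unused substrate.

For each lane, let f be poly-ubiquitylated β-catenin divided by total β-catenin. Plot expression against [f(variant) − f(no APC)]/[f(wild type) − f(no APC)], averaged over three independent experiments at one dose. Expect activity tiers rather than a fine ordering.

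Some disagreement may remain for biological reasons. APC lacking its β-catenin-inhibitory domain, for example, works normally in this purified assay yet fails in cells.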